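## A better ratio can hide lower expression

In plasmid-driven influenza minigenome assays in cultured human cells, co-transfecting a short Gaussia reporter strongly suppresses a longer firefly reporter. Extra nucleoprotein (NP) plasmid alone changes neither signal, so it is tempting to add only polymerase and read a higher normalised firefly/Gaussia ratio as recovery.

That reading is unsafe. Raising the polymerase plasmids without NP lowers raw expression, especially of firefly, even while the ratio moves towards balance.

## What to do

Raise the PB1, PB2, PA and NP plasmids together. This increases raw firefly expression and lifts the ratio roughly tenfold, though recovery is not necessarily complete.

In 96-well plates, start with 50 ng of each of these plasmids and 50 ng of each reporter, then titrate all four support plasmids upwards. Equalise total DNA with a filler such as pUC18. At each dose, transfect the reporters singly and together, in four replicate wells, and read luciferase at 24 hours.

Divide the co-transfection firefly/Gaussia ratio by the single-transfection ratio. Then compare all four raw signals with their baseline values, and call a higher ratio a rescue only when co-transfected firefly itself rises.

## Why it might happen

Influenza polymerase copies NP-coated templates, and longer RNAs bind more NP. One possible explanation is that extra polymerase leaves NP in short supply, hurting the longer template more. Inspecting raw signals works whatever the cause.

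## Checking a different or unresponsive system

Compare baseline, extra polymerase and extra polymerase plus NP at equal total DNA, with reporters alone and together. Keep the condition that gives the highest raw firefly signal in co-transfected wells.

## Where this applies

The mismatch occurs in HEK 293T cells with reporters carrying the untranslated regions of the WSN NP segment. The ratio does track raw firefly when you change all four support plasmids together or the reporter doses. Changing reporter dose, length or untranslated regions can also relieve competition.

Excess polymerase is untested with length-matched reporters, other untranslated regions, natural segments, other strains, other cells or infection. In those settings, treat the mismatch as possible and the ratio alone as insufficient evidence.

By default, raise polymerase and NP together, and judge recovery by the weaker reporter's raw signal.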